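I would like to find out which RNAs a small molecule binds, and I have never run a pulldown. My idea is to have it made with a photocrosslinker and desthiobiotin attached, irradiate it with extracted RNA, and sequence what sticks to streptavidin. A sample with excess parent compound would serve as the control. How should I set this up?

Have it made with a diazirine and an alkyne instead. Pretagged probes can capture substantial unrelated RNA while passing target competition, and can miss targets in sequencing. This is known for Ribocil in purified E. coli RNA and is a risk to check elsewhere.

Crosslink first, ethanol-precipitate, click on desthiobiotin azide, precipitate again and capture. With Ribocil, that whole sequence improves selectivity two- to threefold by RT-qPCR, though some background persists. Process a matched ligand-free probe at the same concentration, and call your targets by enrichment over it.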